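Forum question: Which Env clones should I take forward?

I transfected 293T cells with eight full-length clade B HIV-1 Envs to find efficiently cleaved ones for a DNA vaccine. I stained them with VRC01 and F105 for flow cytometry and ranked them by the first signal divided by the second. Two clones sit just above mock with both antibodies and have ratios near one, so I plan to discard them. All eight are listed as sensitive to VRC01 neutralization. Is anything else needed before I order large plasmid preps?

Best answer: Keep those two for now. An abundant, cleaved Env can barely stain with VRC01 when glycan shields its CD4 binding site, even though VRC01 neutralizes it. Dividing two near-background signals says nothing about cleavage.

Restain with 2G12 and PGT121 to measure expression elsewhere on Env, and add cleavage-dependent PGT151. Subtract mock, then divide PGT151 and F105 separately by an expression marker that binds. Compare with known cleaved and uncleaved Envs normalized identically. Advance clones with strong PGT151 and weak F105 regardless of VRC01, and confirm cleavage by blotting plasma membrane Env.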